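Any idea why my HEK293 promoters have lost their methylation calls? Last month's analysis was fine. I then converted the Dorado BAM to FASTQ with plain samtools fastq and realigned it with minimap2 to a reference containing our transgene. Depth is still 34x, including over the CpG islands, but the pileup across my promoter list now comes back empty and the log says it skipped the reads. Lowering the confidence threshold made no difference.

Plain samtools fastq dropped the MM and ML tags that hold the methylation calls. The reads still align, but the pileup has nothing to count at any threshold.

Go back to the original Dorado BAM and carry the tags through:

samtools fastq -T MM,ML,MN dorado.bam | minimap2 -ax map-ont -y -Y transgene_ref.fa - | samtools sort -o realigned.bam

Here, -y copies the tags and -Y prevents hard clipping from invalidating them on supplementary alignments. Alternatively, dorado aligner takes the BAM directly and preserves them.

Check a few reads for MM and ML with samtools view, then index and rerun the pileup at your original threshold. If the Dorado BAM is gone, use last month's aligned BAM or basecall the POD5 files again with the same modification model.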